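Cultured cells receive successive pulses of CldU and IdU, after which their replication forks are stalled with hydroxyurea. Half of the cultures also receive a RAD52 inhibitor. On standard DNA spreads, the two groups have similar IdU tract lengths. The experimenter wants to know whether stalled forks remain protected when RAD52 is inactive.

**Most people would first compare lengths and conclude that protection is intact. Why is that unsafe?**

Degradation may remove only one nascent strand, leaving its labelled partner to stain at full length.

**What should be added?**

Before spreading, treat permeabilised cells with S1 nuclease (20 U/mL, 30 minutes, 37°C) to destroy the unpaired survivor. Run buffer-only samples alongside.

**Which outcome would point to degradation?**

Inhibited tracts would be shorter than matched controls only after digestion, and blocking MRE11 with mirin would restore them. The supporting evidence is sparse, so test this in your own line.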